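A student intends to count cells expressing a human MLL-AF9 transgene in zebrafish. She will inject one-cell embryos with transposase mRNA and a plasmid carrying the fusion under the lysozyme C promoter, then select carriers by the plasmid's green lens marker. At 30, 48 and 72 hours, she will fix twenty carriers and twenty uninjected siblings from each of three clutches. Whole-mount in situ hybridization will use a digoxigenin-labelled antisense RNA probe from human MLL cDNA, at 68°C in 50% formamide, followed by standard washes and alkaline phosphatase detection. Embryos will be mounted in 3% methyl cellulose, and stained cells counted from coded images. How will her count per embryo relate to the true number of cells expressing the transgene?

The count depends on the probe distinguishing human MLL from the zebrafish's own mll transcripts. Cross-hybridization would require long stretches of closely matching sequence to survive 68°C in 50% formamide and the subsequent washes. Although the proteins share conserved domains, the nucleotide sequences have diverged considerably, so such hybrids should be unstable. Uninjected siblings express the endogenous gene too and would reveal any residual signal.

Injected embryos are also mosaic, so a green lens does not guarantee that every myeloid cell carries the construct. This may cause large differences between embryos, but it changes the true number of expressing cells along with the stained number. It therefore does not bias the measurement, which detects the transcript directly.

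Her count should track the true number of transgene-expressing cells reasonably closely, with essentially no specifically stained cells in uninjected siblings. A modest undercount is likely where cells are faint, touching or covered by pigment at 48 and 72 hours, and bleaching after fixation would help with the last of these. Appreciable inflation by zebrafish mll is unlikely.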